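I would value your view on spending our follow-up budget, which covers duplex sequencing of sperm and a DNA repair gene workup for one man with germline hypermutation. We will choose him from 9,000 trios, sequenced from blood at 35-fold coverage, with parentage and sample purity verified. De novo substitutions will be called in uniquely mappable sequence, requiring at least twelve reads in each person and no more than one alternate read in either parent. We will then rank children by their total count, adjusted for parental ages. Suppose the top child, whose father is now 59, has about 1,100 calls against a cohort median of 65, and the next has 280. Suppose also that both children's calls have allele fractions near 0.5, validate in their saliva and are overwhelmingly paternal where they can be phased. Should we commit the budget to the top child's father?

A count of 1,100 is far beyond anything parental age or sampling noise could produce. Verified parentage and purity dispose of a wrong father or a mixed sample, and unique mapping makes misalignment a small concern. Allele fractions near 0.5, confirmed in saliva, argue against both sequencing error and a clone in the child's blood. I believe the child carries these variants.

But are they new? Your evidence for that is their absence from the parents' blood, and blood need not represent the germline. By middle age, some men have an expanded blood clone that has lost one copy of a chromosomal segment, through deletion or mitotic recombination. If such a clone dominates this father's blood, variants he transmitted on the lost haplotype could show one alternate read or none. Your depth filter would allow this, since a deletion leaves about seventeen reads and recombination leaves coverage unchanged. Genome-wide parentage and purity checks could easily pass too.

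Those inherited variants would then be called de novo. They would be heterozygous, present in the child's saliva and paternal when phased, just as you describe. Roughly ten megabases could supply the whole excess. So dominant a clone is rare, but true hypermutation on this scale is also rare, and taking the highest count among 9,000 families selects for both. You could spend everything sequencing normal sperm and examining normal repair genes.

Fortunately, the explanations predict very different things in data you will already have. Real hypermutation should scatter mostly novel variants across the chromosomes. Loss of a haplotype should concentrate known population polymorphisms in one region, where the father's blood lacks heterozygosity. I cannot confidently choose between them from the count alone.

So I would not commit yet. Plot both children's calls along the genome and look up their population frequencies. If the top child's excess is dispersed and novel, fund his or her father. If it is clustered and already known, choose the second child's father, provided those 280 calls pass the same checks.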